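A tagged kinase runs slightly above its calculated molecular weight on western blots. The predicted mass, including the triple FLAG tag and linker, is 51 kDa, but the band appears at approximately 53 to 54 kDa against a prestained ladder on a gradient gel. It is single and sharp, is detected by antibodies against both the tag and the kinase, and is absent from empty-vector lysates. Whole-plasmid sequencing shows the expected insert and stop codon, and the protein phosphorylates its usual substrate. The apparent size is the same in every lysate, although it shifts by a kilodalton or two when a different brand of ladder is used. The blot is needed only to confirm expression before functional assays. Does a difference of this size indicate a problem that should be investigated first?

No, a band at 53 to 54 kDa is entirely consistent with a 51 kDa protein, and you can go ahead with the functional assays.

SDS-PAGE estimates mass only to within about 5 to 10%, because migration also depends on charge and SDS binding. The triple FLAG tag is very acidic and often makes proteins run slightly high. Prestained markers are themselves approximate, and the shift you see between brands is nearly as large as the discrepancy.

Your sequencing, two antibodies, empty-vector control and substrate phosphorylation establish identity far better than apparent size could. Simply record it as running at about 54 kDa (predicted 51 kDa), along with the ladder and gel used.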